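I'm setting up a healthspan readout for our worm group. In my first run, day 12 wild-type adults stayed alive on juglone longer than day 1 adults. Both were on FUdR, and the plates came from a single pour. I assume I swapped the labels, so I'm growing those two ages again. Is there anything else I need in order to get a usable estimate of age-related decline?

Your labels may be right. Acute juglone resistance can start low, crest around day 3 and still exceed its starting level on day 12. Repeating only those two ages would leave any decline from that crest invisible.

Expand the rerun to days 1, 3, 5, 8 and 12, noting hours since the last molt. Stagger the cultures, keep adults on 25 µM FUdR, and expose them all together on fresh plates. Count hourly in at least three biological replicates of twenty per age. Use the most resistant age as your reference.

Challenge siblings with 2–4 mm-deep plates avoided in favor of your standard pour, using 2–4 mM paraquat in one arm and 37°C heat in another. Also check the early juglone and heat rankings without FUdR. If only juglone favors old worms over day 1, report the effect as specific to that assay. Higher uptake in young adults is an untested explanation, and defenses can truly strengthen after day 1.

This reversal is known from one lab, and others see mixed early trends, so let your expanded run decide which ages the group adopts.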